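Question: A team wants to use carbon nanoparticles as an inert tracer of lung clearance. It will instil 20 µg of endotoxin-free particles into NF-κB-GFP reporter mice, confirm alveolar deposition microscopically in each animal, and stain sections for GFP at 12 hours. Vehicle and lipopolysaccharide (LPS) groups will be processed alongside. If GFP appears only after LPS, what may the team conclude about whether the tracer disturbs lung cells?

Model answer: Failed delivery is the obvious worry, but deposition is confirmed in every mouse. The real weakness is that the assay's only demonstration of competence involves a far stronger provocation than the one being tested. Such an assay can convert a difference of degree into an apparent yes or no. Thus the membrane-linking complex CORVET seems inactive on vesicles that suit its relative HOPS, although it works when given more of a particular lipid.

Like HOPS, LPS shows that the procedure runs without showing that it suits the new case. The error would favour inertness, and the team could end up studying clearance from inflamed lungs while believing them undisturbed.

It may conclude only that no GFP was detected. Carbon at this dose recruits neutrophils and induces epithelial chemokines even when all cell types stain blank, the likely but unproven reason being poor sensitivity. The deciding test should be qPCR of isolated type II cells and sorted macrophages for Cxcl1, Cxcl2, Cxcl5, Tnf and Nfkbia. Use at least four independent preparations at 12 hours, and sample macrophages at 3 and 6 hours too. Any population with several targets reproducibly above time-matched vehicle counts as disturbed, and no reporter signal is required.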